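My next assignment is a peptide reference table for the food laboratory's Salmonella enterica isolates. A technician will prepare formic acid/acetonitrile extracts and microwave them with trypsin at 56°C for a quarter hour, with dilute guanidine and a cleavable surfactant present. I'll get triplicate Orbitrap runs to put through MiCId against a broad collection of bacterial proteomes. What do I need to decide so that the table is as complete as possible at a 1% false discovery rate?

My biggest decision is how many missed cleavages to permit. With or without surfactant, these digests are rich in peptides carrying three to five intact sites. Accepting the usual two would cost me over half of the identifiable peptides, and I'd see no warning, since unscored sequences never reach the output. Five typically yields double or triple the count. Three is a poor compromise, as it still gives up roughly a third.

So I'll enter five, let masses run to 6,000 Da, and make sure the length and charge filters don't discard the long peptides. Before processing the batch, I'll tabulate peptide counts for representative runs at two, three, four and five, under otherwise identical settings and the same 1% threshold. If the count is still growing at five, I'll extend the series.

A big increase would mean incomplete cutting. I'd then ask for a 60-minute, 50°C digest beside the current one, because it is unproven whether that helps. For this table, I'm using five unless the counts favor another limit.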